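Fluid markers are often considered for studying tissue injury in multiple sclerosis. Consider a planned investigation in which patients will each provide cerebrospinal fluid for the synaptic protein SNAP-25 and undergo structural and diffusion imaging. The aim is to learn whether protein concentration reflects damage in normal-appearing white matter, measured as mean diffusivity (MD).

Ventricular size must be examined before interpreting this slope. In older adults without dementia, MD associations with VGF, NPTX2 and GluA4 mostly weaken after ventricular adjustment, a dependence that anisotropy thresholds and routine covariates miss. Whether SNAP-25 in multiple sclerosis behaves likewise needs checking. Regress ventricular volume on intracranial volume, then fit the MD model with and without the standardized residual in the same patients. Shrinkage could mean that either artifact or real degeneration was removed. Report both protein coefficients with confidence intervals, and compare their sizes.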